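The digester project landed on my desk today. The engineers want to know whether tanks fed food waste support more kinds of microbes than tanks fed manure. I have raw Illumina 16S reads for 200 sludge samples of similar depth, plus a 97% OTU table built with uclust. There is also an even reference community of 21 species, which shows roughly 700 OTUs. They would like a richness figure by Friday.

I could tighten the filter until the reference shows 21, but that would only establish what abundant organisms can survive. Sludge has many rare residents, and I would be deleting the diversity I was asked to measure.

The likelier culprit is uclust, which can leave hundreds of spurious OTUs. I'll first drop one- and two-read OTUs and those under 0.005% of total reads. If the reference is still several-fold over, I'll confirm its members and compare the extras with them piece by piece. Patchwork sequences mean chimeras, and sludge sequences suggest contamination. Then I'll rebuild the table with mothur or UPARSE, stripping PhiX and other non-16S reads beforehand.

Even my mild cutoff needs scrutiny. Since 200 × 0.005% is 1%, an organism found in just one sample must reach 1% there. I'll list retained OTUs per sample at several thresholds, with feedstock masked, and go lower if believable, locally common organisms drop out.

I can't know exactly how many real taxa I lose. Friday's figure will therefore show rarefied richness at several cutoffs, as a relative comparison.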